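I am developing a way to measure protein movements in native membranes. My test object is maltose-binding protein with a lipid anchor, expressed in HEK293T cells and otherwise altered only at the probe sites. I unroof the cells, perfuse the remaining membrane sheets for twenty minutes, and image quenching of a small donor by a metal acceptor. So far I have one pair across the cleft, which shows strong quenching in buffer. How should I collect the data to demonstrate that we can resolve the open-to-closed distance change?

What catches my eye is that an unmodified sugar pocket has spent its life in mammalian cytosol. Such MBP can stay closed through extensive washing and even ion exchange, apparently holding a host ligand, so perfusion is no assurance that it is empty. Maltose binds with micromolar affinity and leaves quickly, but another ligand need not. Your strong quenching may already represent the closed state, making an "open" cleft distance as much as roughly 8 Å too short.

The evidence is slim and the ligand unknown, so apply maltose to your present sheets. If they switch fully, keep the pocket. Otherwise, proceed as follows.

1. Introduce W340A, which weakens binding enough to let the protein open. This matters more than any imaging refinement.
2. Perfuse a maltose series over the labeled mutant and fit occupancy = [L]/(Kd + [L]). With a Kd of about 280 µM, you need 10 mM for 97% closure, as 1 mM leaves over a fifth unoccupied.
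3. Add a second construct with probes behind the hinge, which separate on closure. Two unresponsive pairs that both match the closed structure point to an occupied pocket.
4. Image before and after adding metal, both with and without maltose. Let Q be fluorescence after metal divided by fluorescence before, and Q₀ the same ratio for a construct without the metal site. Then E = 1 − Q/Q₀.
5. Call the buffer state open only when the two efficiencies move oppositely, reach plateaus and change by about the predicted amounts.
6. Calculate r = R₀(1/E − 1)^(1/6). If the movement comes out somewhat small, average E = 1/[1 + (r/R₀)⁶] over a Gaussian and solve for the mean distance. Start with an 8 Å full width at half maximum, and try 6–9 Å because that width is an assumption.

Should you need the original pocket, try bacterial or refolded protein and repeat the switching test.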